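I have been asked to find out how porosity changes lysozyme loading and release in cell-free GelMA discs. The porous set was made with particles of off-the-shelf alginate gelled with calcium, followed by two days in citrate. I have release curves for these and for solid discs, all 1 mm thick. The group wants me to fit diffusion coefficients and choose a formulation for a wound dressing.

My fits could mistake binding to leftover alginate for a porosity effect. Citrate removes calcium, yet long chains can stay inside GelMA. I will remake the particles from alginate shortened to about 16 kDa by stirring at 80 °C for three days, then leach the discs in citrate for 48 hours. Evidence for clearance is qualitative, and labs disagree, so I must check ours. Before fitting anything, I will image fluorescein-labeled alginate at the centers of pilot discs before and after leaching, alongside an unheated control.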